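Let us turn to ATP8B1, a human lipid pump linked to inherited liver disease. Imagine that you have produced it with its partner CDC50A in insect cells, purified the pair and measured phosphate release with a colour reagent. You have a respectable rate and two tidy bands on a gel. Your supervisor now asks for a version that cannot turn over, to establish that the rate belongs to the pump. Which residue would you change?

Many of you will choose the aspartate that accepts the phosphate. That does stop catalysis, but the cell still has to supply your protein. In the yeast relative Drs2p, turning that aspartate into asparagine leaves very little of either the pump or its partner. And if your tube lacks the pump, it also lacks whatever clings to the pump. What would lost activity prove then?

So make a second mutant, changing the actuator domain's catalytic glutamate to glutamine, and favour that one. It should accept phosphate and then stall. The yeast version, E342Q, comes through purification in normal amounts with its partner attached.

Will a human pump in insect cells behave likewise? One yeast complex cannot tell us, so check. Blot equal membrane protein for both subunits, then purify from equal small cultures and compare against diluted wild type. If your mutant gave a fifth of the yield, you would need five times the culture. You want normal amounts of both proteins, comparable background and no response to activating lipids.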